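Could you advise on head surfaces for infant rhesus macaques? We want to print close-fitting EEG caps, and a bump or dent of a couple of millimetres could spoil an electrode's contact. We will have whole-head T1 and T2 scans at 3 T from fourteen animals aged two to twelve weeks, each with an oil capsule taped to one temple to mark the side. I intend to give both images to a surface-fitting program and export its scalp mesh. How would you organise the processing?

I would begin with T1 alone. In human newborn scans processed with FSL Betsurf, adding T2 can enlarge local scalp errors against T1 tracings while barely moving the mean. Automatic T1 thresholding can give much smaller worst errors there than even T1-only fitting. For macaques, treat this as a risk and establish the ranking yourself.

1. Set aside scans with a cropped or distorted scalp. Mask out the capsule, because a threshold could join it to the head.
2. Find the T1 cutoff that maximises w0 × w1 × (m0 − m1)², where w is the fraction of voxels and m their mean intensity on each side. Fill the boundary in three planes, and look for gaps where the image is dim.
3. Run the fitter on T1 and overlay the outlines.
4. Confirm alignment, then add a T1-plus-T2 fit for three or four animals spanning your ages. Wherever the surfaces differ by over 1 mm, trace a few slices on both contrasts.

If the winner depends on the contrast traced, resolve possible reference bias or misalignment first. Print from the method with the smallest local errors, admitting T2 only if it helps against both tracings.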